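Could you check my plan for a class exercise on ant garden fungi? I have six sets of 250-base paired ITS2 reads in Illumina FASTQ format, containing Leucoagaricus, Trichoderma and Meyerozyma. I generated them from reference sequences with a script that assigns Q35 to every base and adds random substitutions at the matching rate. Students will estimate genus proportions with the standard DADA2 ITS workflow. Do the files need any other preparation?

Your reads come from a script that gives every taxon the same quality at every position. On a real sequencer, some fungi's reads can collapse midway and need sliding-window trimming to survive filtering and merging. Constant Q35 rules that out, so proceed normally.

Remove any primers and read-through, then filter with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Since one quality value cannot support the usual fitted curve, learn errors with noqualErrfun. Denoise, merge and assign taxonomy, then have students compare their proportions with your inputs.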